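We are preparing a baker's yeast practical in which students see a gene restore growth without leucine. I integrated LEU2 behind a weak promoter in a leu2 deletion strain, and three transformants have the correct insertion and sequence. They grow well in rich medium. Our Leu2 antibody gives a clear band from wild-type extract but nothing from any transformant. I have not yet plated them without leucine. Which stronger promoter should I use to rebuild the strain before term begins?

Test your existing transformants before rebuilding. Cells often need only a fraction of their normal amount of a biosynthetic enzyme, and your blot shows only that the wild-type amount is detectable. These correct clones may well grow nearly normally without a band.

Spot matched serial dilutions of all three on medium with and without leucine, beside wild type and the deletion, and repeat with independent cultures. Keep those that approach wild type. I cannot tell how much enzyme your promoter supplies, so change it only if growth falls short.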